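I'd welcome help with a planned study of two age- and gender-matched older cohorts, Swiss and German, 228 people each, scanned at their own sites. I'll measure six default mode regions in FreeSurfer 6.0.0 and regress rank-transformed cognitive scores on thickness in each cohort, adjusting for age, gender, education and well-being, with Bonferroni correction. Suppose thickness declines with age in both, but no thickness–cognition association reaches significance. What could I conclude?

The meaning of a null depends on what you could have detected, so I'd first ask what analysing the cohorts separately costs. With 228 people and correction for six regions, each has roughly 80% power for a partial correlation of 0.23, or a little higher if you also correct across cognitive tests. Pooling would lower that to about 0.16. A joint analysis could therefore pick up a weak association, but a correlation of 0.3 would very rarely be missed in both cohorts. The split leaves that conclusion intact, and it gives you independent replication while keeping scanner differences out of each regression.

The age effect is reassuring, since it shows that your thickness measures capture real variation. Report the coefficients with confidence intervals so readers can see the effect sizes that remain possible.

You could conclude that these regions are thinner at older ages in both cohorts, with no evidence that thickness predicts cognition beyond your covariates. Moderate or strong cross-sectional associations are unlikely, although small ones remain possible.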